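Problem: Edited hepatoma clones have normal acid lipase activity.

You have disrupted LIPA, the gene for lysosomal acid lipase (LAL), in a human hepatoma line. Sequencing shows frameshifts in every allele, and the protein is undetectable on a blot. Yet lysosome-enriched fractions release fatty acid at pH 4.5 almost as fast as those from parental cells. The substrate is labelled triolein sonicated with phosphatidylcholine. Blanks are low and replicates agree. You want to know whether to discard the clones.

The telling detail is that phosphatidylcholine (PC) is the only emulsifier. PC has no net charge, and LAL needs negatively charged phospholipids for full activity. Liver contains other acid lipase activity without that requirement, so a true knockout can look normal on PC alone. More clones or replicates will not help. Keep the cells and change the substrate.

1. Prepare lipids for a substrate containing 300 µM triolein and 45 µM PC/phosphatidylinositol (3:1 molar), optionally with 17 µM bis(monoacylglycero)phosphate. This is the change that matters most. Prepare a comparison with triolein and 45 µM PC alone, which favours the other lipases.
2. Sonicate each dried mixture in 100 mM sodium acetate, pH 4.5, and add 5% fatty-acid-free albumin.
3. Confirm lysosomal enrichment in both parental and edited fractions, since stored lipid can disturb fractionation.
4. Test each preparation on both emulsions with vehicle, 20 µM Lalistat 2 to inhibit LAL, or 20 µM orlistat to inhibit lipases broadly. Mix substrate with an equal volume of sample containing 50 µg protein and incubate for an hour at 37 °C. Match detergent throughout, because Triton X-100 lowers activity.
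5. Calculate LAL activity as the vehicle rate minus the Lalistat rate. Report the resistant remainder separately, in absolute units.
6. For 80% power, plan about n = 16(SD/Δ)² + 1 independent preparations per group, where Δ is the pilot difference on your chosen emulsion and SD is the within-group standard deviation. If Δ is near zero, revisit the emulsion or compare Lalistat-sensitive rates.

The charged emulsion should widen the gap between the lines. Lalistat should barely affect a complete knockout, while orlistat should remove most activity in both.

The lipid requirement is well supported, but evidence for near-normal knockout totals is thin and comes from mouse liver. Let this pilot establish how your cells behave, and do not assume a similar remainder with cholesteryl esters, for which LAL is limiting.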